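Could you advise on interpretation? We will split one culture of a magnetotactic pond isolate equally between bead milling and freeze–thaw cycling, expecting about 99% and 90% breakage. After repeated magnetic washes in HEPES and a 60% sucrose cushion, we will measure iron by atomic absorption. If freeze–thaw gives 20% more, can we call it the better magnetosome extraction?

Differences in growth won't matter, since both halves share a culture. But you are treating everything retained as product, which overstates it whenever something else is retained and detected too. Chemists meet this when loose polymer particles, trapped in precipitating cellulose, are counted as polymer grafted onto it. Your trapped material could be intact bacteria, making the weaker disruption look more productive.

Unlysed magnetotactic cells can come through both magnet and cushion, and magnetite may account for just 25–45% of their iron. At 90% breakage, that could mean a calculated excess of roughly 25–45%, enough to explain your difference. For your isolate this needs checking. Thoroughly disrupt and rewash an aliquot beside one that is only rewashed, then compare iron and electron micrographs. Carryover should show as extra iron loss with disappearing cells. If so, disrupt and repurify before ranking the methods.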